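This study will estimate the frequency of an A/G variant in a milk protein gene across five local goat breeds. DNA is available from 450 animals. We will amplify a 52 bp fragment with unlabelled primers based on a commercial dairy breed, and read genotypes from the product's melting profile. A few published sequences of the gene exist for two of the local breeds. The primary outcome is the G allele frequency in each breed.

Validation will precede automatic calling, because local breeds may carry variants beneath our primers. A mismatch, even at a 5' end, can leave one allele underamplified and shift heterozygotes toward the other allele's homozygote. Miscalls would inflate the matched allele's frequency and could mimic a breed difference. The 5' effect is sparsely documented, so we will verify calls by sequencing.

We will first align the published sequences and keep the entire length of both primers clear of variants. We will then examine normalised and derivative curves from about two dozen diverse goats per breed.

The main warning criterion is more than one heterozygote shape. Affected samples will be repeated and left unscored if still atypical. Using external primers, we will sequence about 500 bp centred on the SNP from an atypical heterozygote, a typical heterozygote and a homozygote. Variation in either primer site will retire the assay. Since this marker is essential, we will then reposition the primer and revalidate, or genotype by sequencing.

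Frequencies will be calculated only after replicates and sequencing confirm every curve group in each breed, including homozygotes, since total allele dropout looks normal.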